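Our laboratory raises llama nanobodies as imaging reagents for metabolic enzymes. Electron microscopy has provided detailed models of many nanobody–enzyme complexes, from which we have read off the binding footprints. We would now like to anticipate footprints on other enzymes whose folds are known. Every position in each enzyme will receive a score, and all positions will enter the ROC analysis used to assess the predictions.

Count every residue outside the footprints as background, including the enzyme cores. The reason follows from how the test pairs arise.

AUC is the probability that a footprint residue outranks a non-footprint residue. A folded enzyme supplies both buried and exposed negatives, so if a fraction q is buried,

AUC = q × AUC_against_core + (1 − q) × AUC_against_surface.

Composition distinguishes footprints from core much better than from other surface. A table trained against exposed residues addresses only the harder contest and gives away signal in the easier one. An added exposure score does not win all of it back.

Accordingly, label contacts at 4 Å, down-weight redundant enzymes, add pseudocounts, and take each amino acid's log ratio of footprint frequency to full background frequency. Total these values within Cα radius k of each position, multiplying by 1 − 0.8d/k for distance d. Select k from 4–28 Å within homology-separated training folds, since nanobodies may favour a different radius from conventional antibodies.

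The same equation limits the interpretation: a high AUC partly shows that the model recognises surfaces.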